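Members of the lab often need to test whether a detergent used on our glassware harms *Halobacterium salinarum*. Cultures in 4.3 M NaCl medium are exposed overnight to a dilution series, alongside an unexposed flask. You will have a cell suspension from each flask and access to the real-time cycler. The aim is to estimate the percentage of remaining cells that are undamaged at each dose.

Propidium monoazide (PMA) keeps DNA in damaged cells from amplifying, but works poorly in growth medium. Steps 3 and 7 matter most. With both, dead-cell background should fall below 0.1%, or over ten cycles. Expect a percent or two without EDTA, and over a tenth with a 100 bp target.

1. Prepare live and killed (70°C, 10 minutes) controls. Set aside sample aliquots for colony counts and live/dead staining, since later handling could break weakened survivors.
2. Spin down the cells and gently take them up in 0.5 ml of 2 M NaCl, 25 mM KCl and 15% sucrose. The sugar protects cells that simple dilution could lyse. Never reduce the salt further.
3. Add 5 µl of this buffer containing 0.5 M EDTA and wait 10 minutes. This disaggregates the S-layer, which appears to impede PMA, while preserving the live signal. Increase EDTA if the live control still shows rods. Biofilms require 20 mM.
4. Divide into 0.25 ml halves and bring one to 50 µM PMA, or 100 µM for biofilms. The other measures total DNA. Leave both in the dark for 10 minutes, mixing occasionally, so the dye can enter.
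5. Activate the dye for 40 minutes, with both halves in a 24-well plate 0.5 cm from 470 nm LEDs in a foil-lined box. Shake gently on ice to prevent heating, and use controls to tune the exposure.
6. Release DNA by vortexing 5 µl with 45 µl water for one minute.
7. Amplify about 580 bp, using 1 µl per 10 µl reaction. Longer templates are likelier to carry a blocking lesion.
8. Calculate ΔCt = Ct(PMA) − Ct(no PMA). Accept runs with live controls near zero and killed controls at ten or above. With efficient primers, percent intact is approximately 100 × 2^−(ΔCt − live ΔCt).
9. Calibrate with mixtures from 0 to 100% killed, including 99 and 99.9%, because validation covers just one strain. Quote small losses as ranges, and remember that death without membrane damage goes undetected.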